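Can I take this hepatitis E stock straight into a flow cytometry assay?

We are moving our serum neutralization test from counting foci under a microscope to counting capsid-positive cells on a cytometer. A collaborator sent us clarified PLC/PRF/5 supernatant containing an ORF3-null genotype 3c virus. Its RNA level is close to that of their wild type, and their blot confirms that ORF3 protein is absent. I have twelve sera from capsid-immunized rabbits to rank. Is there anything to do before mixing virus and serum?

Best answer: Yes, strip it as you would wild type. PLC/PRF/5 cells release membrane-wrapped virus even without ORF3, so your blot does not show that the capsid is exposed. Antibodies cannot reach it, and good sera will look negative on any instrument.

Incubate the stock in 1% sodium deoxycholate for 2 hours at 37°C, ultrafilter at 50 kDa, and retitrate the retained virus. The evidence covers only one strain, so first run known positive and negative sera against treated and mock-treated aliquots. Dose-dependent neutralization appearing only after treatment indicates shielding.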